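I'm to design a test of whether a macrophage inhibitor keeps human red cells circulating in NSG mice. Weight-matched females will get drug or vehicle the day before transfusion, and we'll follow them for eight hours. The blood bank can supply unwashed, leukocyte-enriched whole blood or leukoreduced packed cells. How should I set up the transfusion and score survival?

Removal can start the moment I inject, whereas measurement starts later. An early effect that then reverses can slip through such a gap. I remember that some genes respond weakly at first when protein synthesis is blocked, then catch up, probably through stress signals and lost feedback, so that a late sample shows no inhibition.

My hidden phase is the first few minutes, when human cells are already leaving, apparently into tissues. With the whole blood, a 5-minute baseline would land in the trough, and even vehicle curves would tend to rise above 100% over 2–4 hours, with no dip. I could mistake that for protection, while normalizing away any real early benefit.

I'll therefore order the leukoreduced cells, which don't rebound, and give every mouse one billion in 200 µl, plus about 20 µl of washed fluorescent mouse red cells. I'll fix the baseline at 2 minutes. Beside the normalized curve I'll report recovery, the human-to-tracer ratio in blood over that in the syringe.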